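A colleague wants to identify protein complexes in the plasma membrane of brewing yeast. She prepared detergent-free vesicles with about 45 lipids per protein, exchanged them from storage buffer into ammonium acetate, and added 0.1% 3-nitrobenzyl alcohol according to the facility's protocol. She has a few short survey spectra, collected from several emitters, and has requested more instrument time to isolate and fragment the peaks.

Most people would reach for that protocol first, washing out glycerol and adding a strong supercharger. However, it suits synthetic liposomes carrying around twenty times more lipid per protein. Her vesicles should need only mild supercharging, and their crowding encourages aggregation. Brief surveys do not show that a spray will hold for the roughly 2,000 microscans needed per fragmentation spectrum.

She should replace the nitrobenzyl alcohol with 5% (v/v) plain glycerol, in 500 mM ammonium acetate at about 300 μg/mL protein. Glycerol adds modest charge to assist release in the source while also stabilizing the membrane.

Support for this comes from bacterial membranes, so it needs checking in yeast. Before booking a long session, she should run samples with and without glycerol using matched emitters and settings, with only about 5 V in the collision cell. More resolved complexes and an uninterrupted acquisition would justify proceeding, and the same criteria should guide any concentration change. Deeply embedded yeast transporters may remain invisible even when abundant.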